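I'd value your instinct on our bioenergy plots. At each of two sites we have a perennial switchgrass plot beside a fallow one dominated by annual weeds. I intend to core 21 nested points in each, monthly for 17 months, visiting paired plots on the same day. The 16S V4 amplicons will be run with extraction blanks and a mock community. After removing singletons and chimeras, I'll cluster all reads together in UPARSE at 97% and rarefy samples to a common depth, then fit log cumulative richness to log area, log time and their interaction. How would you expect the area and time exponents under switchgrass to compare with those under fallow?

I'd expect both exponents to be positive and somewhat lower under switchgrass, though I'm surer of the direction than the size. A single perennial species supplies much the same kind of root carbon across the plot and keeps living roots there all year. The fallow is a patchwork of annuals that germinate, die and replace one another, so each added patch or month should bring in more new bacteria. Switchgrass does grow in clumps, which could narrow the spatial difference, so I'd bet more on the time exponent.

Could clustering at 97% produce that contrast by itself? It merges close relatives, so richness and probably the exponents will differ from what exact variants would give. But you're clustering all the reads together and rarefying equally, so both treatments are measured in the same units. To reverse the ranking, switchgrass would need much more turnover hidden within OTUs than fallow has, and I see no reason to expect that. I'd keep your pipeline and look for shallower slopes under switchgrass at each site.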